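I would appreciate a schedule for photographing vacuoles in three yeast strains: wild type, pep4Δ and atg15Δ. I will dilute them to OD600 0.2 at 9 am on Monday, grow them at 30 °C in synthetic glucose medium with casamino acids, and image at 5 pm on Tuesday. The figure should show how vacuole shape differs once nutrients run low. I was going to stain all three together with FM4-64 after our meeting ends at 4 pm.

Four o'clock is too late. By Tuesday your cells should be entering stationary phase, which you can confirm from their growth curves. Wild type then needs roughly 3 hours of chase, six times the log-phase allowance. Both mutants lag beyond that, and undelivered dye can resemble fragmented vacuoles.

Rehearse on cultures of the same age first. Label for 5 minutes at 2 µM, wash, and chase at 30 °C, always in that culture's cell-free spent medium. At 3, 4 and 5 hours, score true rims, checked by transmitted light, and leftover surface or spotty signal. Give each strain its shortest reliable time.

On Tuesday, begin the wild-type chase at 2 pm. A mutant needing 4 hours begins at 1 pm, together with an extra wild-type control, so that everything finishes at 5 pm.

The guidance here is only qualitative, and even 5 hours may not suffice. In that case, judge shape by transmitted light or a validated marker, and give the incompletely labelled fraction in your legend.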